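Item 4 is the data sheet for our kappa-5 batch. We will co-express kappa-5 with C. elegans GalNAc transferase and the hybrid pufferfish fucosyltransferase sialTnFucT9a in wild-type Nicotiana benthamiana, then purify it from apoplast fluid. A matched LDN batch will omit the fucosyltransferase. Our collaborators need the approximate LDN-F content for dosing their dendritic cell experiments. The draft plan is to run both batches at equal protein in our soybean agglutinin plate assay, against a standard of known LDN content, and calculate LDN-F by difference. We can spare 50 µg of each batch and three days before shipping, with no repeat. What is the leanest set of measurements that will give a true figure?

Your subtraction needs the two batches to carry the same total of LDN plus LDN-F, with fucose simply hiding part of it from the lectin. Soybean agglutinin favours unfucosylated terminal GalNAc, so the expected direction is reasonable. Host glycoproteins and errors in protein loading could shift the signal, but good purification should keep those effects modest.

The harder issue is what happens to each batch before harvest. An extra Golgi enzyme may change how much LDN is built. Both proteins then sit in the apoplast, where plant hexosaminidases can remove terminal GalNAc, and a neighbouring fucose may protect against that trimming. Suppose both start with 40 LDN units. The control might retain 15, while the other keeps 24 as LDN-F and six as LDN. Subtraction would report nine instead of 24. Your standard would behave perfectly throughout, and more wells would only tighten the wrong figure.

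LDN-F therefore needs measuring in the batch that contains it. Total fucose would include plant core fucose, and an antibody would need an LDN-F standard. Glycopeptide mass spectrometry fits your material and deadline, includes site occupancy, and avoids PNGase F, which core α1,3-fucose blocks. Mass alone cannot place the fucose, but the HexNAc₂Fuc fragment at m/z 553.2 supports an antenna location. Fucose can migrate during fragmentation, so your LDN batch is useful for showing that background. Unequal ionisation remains, though it is tolerable for approximate dosing.

Replace the plate assay with one glycopeptide LC-MS/MS session, digesting about 20 µg of each batch. Assign LDN-F from fragments, using the LDN batch as the negative control. Report approximate LDN-F per mole of kappa-5 from precursor peak areas at each site, including unglycosylated peptides. Unequal trimming is a risk rather than a certainty, but I am fairly confident this direct estimate will be good enough for dosing.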